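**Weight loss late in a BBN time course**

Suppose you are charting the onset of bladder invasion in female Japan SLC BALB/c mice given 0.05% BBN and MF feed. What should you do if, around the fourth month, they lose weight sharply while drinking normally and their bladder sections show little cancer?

**Likely cause:** Suspect invasive cancer of the ureter or renal pelvis, the main tumor in these females on this feed. Toxicity or noncancerous blockage remains possible.

**Check:** Euthanize declining animals and section both renal pelves and both ureters throughout, alongside the bladder. Do the same for any found dead. Tumors often occupy only one side. Leave the feed unchanged, since diet can shift the tumor site.

**Action:** If the upper tracts are cancer-free, seek another explanation. If they contain invasive cancer, treat this as an upper tract model and chart bladder invasion in C57BL/6J males.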